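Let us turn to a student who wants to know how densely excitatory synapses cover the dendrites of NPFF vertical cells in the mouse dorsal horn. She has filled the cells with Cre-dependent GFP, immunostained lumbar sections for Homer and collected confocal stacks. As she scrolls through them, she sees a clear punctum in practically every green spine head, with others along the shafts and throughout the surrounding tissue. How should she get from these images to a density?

You may remember that Homer undercounts synapses on dorsal horn GRPR neurons. Many of their synapses barely stain, despite bright neighbours, so those cells need Cre-dependent viral PSD95-tagRFP alongside the fill. But look at her evidence. The spines of her own cells consistently contain clear puncta, as is reported for NPFF cells, and that is the check that matters. She can go ahead with Homer. She marks the puncta inside filled spines and shafts, measures the length of dendrite examined, and divides the count by that length.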